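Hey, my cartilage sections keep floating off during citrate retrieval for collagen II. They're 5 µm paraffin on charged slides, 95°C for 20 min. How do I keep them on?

The heat is the likeliest culprit, because cartilage swells and lifts in hot citrate even on charged slides. I'd switch to enzymatic retrieval, which usually suits collagen II better anyway.

After dewaxing, try 1 mg/mL pronase in PBS for 15 to 30 minutes at 37°C, rinse, then give 2 mg/mL hyaluronidase for 30 minutes at 37°C to clear the proteoglycan masking the collagen. Pepsin at 1 mg/mL in 10 mM HCl for 15 minutes at 37°C is a good substitute for pronase. Shorten the protease step if the matrix looks ragged.

Trapped water is the next suspect. Float sections on clean distilled water without gelatin or other adhesive, let them flatten fully, and drain upright. Dry overnight at 37°C, then bake for one to two hours at 60°C. Use a fresh box of slides, since the charge fades, and never squirt washes directly at the tissue.

If your antibody really needs heat, use citrate at 60°C overnight and let the slides cool in the buffer. Should they still lift, move to a stronger adhesive slide such as Superfrost Plus Gold.

To settle it in one run, take well-baked spare sections through enzyme, overnight citrate and your current method, with a no-primary control for each. Any that lift before retrieval point to drying or the slides.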